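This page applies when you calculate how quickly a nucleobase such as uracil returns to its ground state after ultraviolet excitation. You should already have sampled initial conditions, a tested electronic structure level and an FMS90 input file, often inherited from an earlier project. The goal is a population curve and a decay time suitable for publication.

1. Set omax to 0.5. Each child needs an absolute overlap above omax with its parent at spawning, yet below omax with existing functions after back-propagation.
2. Do not increase it to seek convergence. Near 0.9 the parent test becomes too demanding, while near 0.1 the duplication test does. Either can delay population transfer without spoiling energy conservation.
3. Repeat identical initial conditions at 0.4 and 0.6, since this window is empirical. If the curves separate, tally which test rejects spawns.
4. Publish the midrange result, because slower decay at the extremes probably reflects missing functions.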